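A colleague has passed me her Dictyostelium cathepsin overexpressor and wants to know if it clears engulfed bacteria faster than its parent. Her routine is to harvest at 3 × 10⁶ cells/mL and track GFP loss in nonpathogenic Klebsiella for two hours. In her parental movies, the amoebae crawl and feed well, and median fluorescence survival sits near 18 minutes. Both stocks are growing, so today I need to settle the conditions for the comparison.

Most people would simply reuse her routine for both lines, and here that is right. I would need to slow the parent through denser growth if it cleared bacteria in 3–5 minutes, as sparse cultures can, since that hides improvements. Hers takes 18 minutes, which leaves plenty of time for the overexpressor to save. I'll harvest both at her usual density, image them together on independent days, and compare each day's survival curves from engulfment onward. My report will state the density at which the answer holds.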